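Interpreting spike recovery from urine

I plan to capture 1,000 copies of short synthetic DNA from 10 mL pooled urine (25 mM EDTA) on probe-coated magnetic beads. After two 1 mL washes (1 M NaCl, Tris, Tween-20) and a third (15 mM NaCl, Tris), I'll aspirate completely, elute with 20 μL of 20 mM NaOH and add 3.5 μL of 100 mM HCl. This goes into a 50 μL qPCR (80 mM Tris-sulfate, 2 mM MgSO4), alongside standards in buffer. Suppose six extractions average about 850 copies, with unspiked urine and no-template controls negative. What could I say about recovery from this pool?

Hybridization capture holds the target on the beads by base pairing while the urine is washed away. Alkali then separates the duplex and releases the DNA, so qPCR of the whole eluate counts the copies that made it through every step.

With eluate making up nearly half the reaction, it is natural to ask whether carryover could inhibit amplification, but the amounts are small. Even if roughly 20 μL remained at each change of liquid, three 1 mL washes would dilute urea, EDTA and other soluble material about 100,000-fold, leaving EDTA negligible against 2 mM magnesium. The last wash removes the high salt. The 400 nmol of NaOH and 350 nmol of HCl contribute 7 mM NaCl and 1 mM excess base to the reaction, which 80 mM Tris easily buffers. Inhibition would also lower the apparent count against standards in buffer, so it could not create a high recovery, and there is only a 15% shortfall for it and all physical losses to share.

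You could therefore report a mean recovery of about 85% from this pool at an input of 1,000 copies per 10 mL. The negative unspiked urine and no-template controls support attributing that signal to the spike. Give the standard deviation or confidence interval from the six extractions, since 850 and 1,000 copies differ by only about a quarter of a cycle. The procedure recovers most of this target in amplifiable form.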